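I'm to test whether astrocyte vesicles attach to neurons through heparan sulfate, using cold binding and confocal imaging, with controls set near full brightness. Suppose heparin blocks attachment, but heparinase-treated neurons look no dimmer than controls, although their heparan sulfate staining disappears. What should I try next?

Dead enzyme is the obvious worry, but the lost staining would dispose of that. What bothers me is that my expectation comes entirely from a competitor, and a reagent that grabs several related things can't tell me which mattered. The zinc chelator TPEN also takes copper, so copper's work gets attributed to zinc.

Heparin is similarly indiscriminate about its partners. Trusting it, I might discard a good digestion as a failure. And with controls almost saturating the detector, "no dimmer" could mean much brighter.

Heparan sulfate can keep vesicles off cells even where heparin inhibits binding. In fibroblasts, clearing it from cell or vesicle can double attachment or more. The literature is divided, so I'll have to find out for neurons.

I'll repeat the experiment with gain set on digested neurons and linear headroom to five times mock, alongside a known heparan sulfate-dependent ligand. If that ligand falls while vesicle binding climbs, I'll read it as a barrier.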